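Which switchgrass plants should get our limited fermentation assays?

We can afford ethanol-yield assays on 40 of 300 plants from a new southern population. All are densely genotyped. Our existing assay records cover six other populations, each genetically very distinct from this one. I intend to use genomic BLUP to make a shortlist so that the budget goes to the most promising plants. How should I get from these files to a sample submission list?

Your shortlist depends on the order within a population absent from training, so start with an intercept as your only fixed effect.

In strongly structured switchgrass, adding a population factor typically loses about 0.05 of within-population accuracy, measured as the correlation between prediction and phenotype. Sometimes it loses 0.2. Fixed principal components generally make little difference but can occasionally lose 0.4. You won't see this with random cross-validation, since the models almost tie once a population has members in training.

1. Adjust existing ethanol yields for design effects, preserving genetic differences among populations. Don't subtract each population's mean, which does much the same thing as fitting the factor.

2. Make one genomic relationship matrix containing the assayed plants and all 300 candidates.

3. Set up three models: intercept alone, intercept plus population, and intercept plus four components calculated with the targets included. Experience differs from lab to lab, so you should compare them on your records.

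4. Mask all phenotypes from one population, predict them with each model, and repeat for all six. Correlate predicted genetic values with phenotypes inside the masked population. If you will choose within families, score within families, because an advantage in sorting ancestry subgroups might not help there.

5. Obtain paired intervals for the differences by bootstrapping the same plants for every model. Look at the largest loss alongside the mean. This reveals harm without telling you why it occurs. Broad intervals, or accuracy near zero throughout, settle nothing.

6. Retain the intercept alone unless a structure model wins consistently. A tie cannot rule out a large loss in the southern plants, whereas the simpler model gives up around 0.02 at worst in material like yours.

Even the best model may predict a new population poorly, so let the assays decide which plants you ultimately keep. Refit on all six populations, sort the candidates by predicted genetic value, and submit the top 40.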